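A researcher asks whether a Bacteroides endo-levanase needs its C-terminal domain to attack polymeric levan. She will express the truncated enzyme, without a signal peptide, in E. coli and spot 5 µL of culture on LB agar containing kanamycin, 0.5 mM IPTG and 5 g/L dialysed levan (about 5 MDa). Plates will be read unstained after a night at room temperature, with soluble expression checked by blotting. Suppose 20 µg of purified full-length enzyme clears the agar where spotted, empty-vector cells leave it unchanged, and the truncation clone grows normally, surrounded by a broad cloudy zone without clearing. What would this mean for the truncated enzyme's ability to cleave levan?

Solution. Start with what the plate reports. Levan of about 5 MDa forms compact particles that scatter light, giving unstained agar a faint haze. Clearing requires those particles to be reduced to small, soluble products. The purified enzyme shows that this can happen, but 20 µg applied directly is a large dose. The truncated enzyme has no signal peptide and reaches the agar only through leakage or lysis, so even a fully active protein might fail to clear it overnight.

Next, consider whether the enzyme simply never escaped or was inactive. Either would leave the surrounding agar looking like that around the empty-vector cells. Instead there is a broad cloudy zone, so something dependent on the insert has diffused outwards and changed the medium.

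That change could be unrelated to cleavage. Ordinary metabolites or pH shifts might precipitate medium components, but the control cells share that metabolism, and normal growth argues against massive lysis. Cell debris and inclusion bodies would stay at the spot. An inactive protein might bind and cross-link levan, which is harder to exclude, but that would take substantial protein and tend to trap it near its source. A broad zone from a little leaked protein fits catalysis better.

The remaining question is whether cutting a polymer can make it cloudier. It can, because limited internal cleavage frees chains from a compact, branched particle, and those more mobile fragments can associate into aggregates that scatter more light. Further digestion would dissolve them. Clouding at a low dose and clearing at a high dose can therefore be successive stages of one reaction.

The most likely reading is that the truncated enzyme still cleaves polymeric levan, so the C-terminal domain is not essential for attack, although its contribution to rate remains unknown. This is probable rather than proven. Because aggregation through binding remains a risk, she should confirm that truncation lysate generates reducing ends from levan above the empty-vector background.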